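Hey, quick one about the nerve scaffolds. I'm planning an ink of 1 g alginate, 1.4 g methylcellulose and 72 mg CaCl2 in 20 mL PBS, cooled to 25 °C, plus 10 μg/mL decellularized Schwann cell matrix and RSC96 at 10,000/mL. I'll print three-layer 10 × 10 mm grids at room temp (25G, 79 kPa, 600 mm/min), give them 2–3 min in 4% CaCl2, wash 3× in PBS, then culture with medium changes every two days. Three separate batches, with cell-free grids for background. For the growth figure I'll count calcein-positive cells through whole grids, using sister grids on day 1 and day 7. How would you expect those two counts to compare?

I'd expect clearly more live cells on day 7 than on day 1, probably a few times as many, though that factor is a rough guess.

The nozzle and calcium bath could cost you some cells, but they would have to cripple nearly the whole population to prevent growth. A pressure of 79 kPa through a 25G tip is ordinary for a shear-thinning bioink. The bath is strong, at about 360 mM, but 2–3 minutes followed by three washes is usually tolerated. Both sets of grids get the same treatment, and most of that loss will already be reflected in the day 1 count.

RSC96 is a hardy, fast-dividing line, so the survivors should multiply, although more slowly than on plastic. Methylcellulose gradually leaches out, opening up the gel, and thin grids fed every two days will have ample nutrients at your low density. Expect scattered single cells at first and small clusters by day 7. Count through z-stacks and plot the day 7 to day 1 ratio for each batch.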